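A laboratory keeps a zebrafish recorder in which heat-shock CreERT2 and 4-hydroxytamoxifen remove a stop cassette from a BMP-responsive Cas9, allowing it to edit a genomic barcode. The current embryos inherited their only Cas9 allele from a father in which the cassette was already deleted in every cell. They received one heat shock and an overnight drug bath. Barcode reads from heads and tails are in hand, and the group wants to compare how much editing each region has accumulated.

The usual estimate divides edited barcodes by mappable barcodes, and its potential flaw is that cells which never unlocked Cas9 look like cells which never signaled.

To see when that matters, follow the making of an edit. A cell loses its stop cassette with probability r, then activates the pathway with probability s, and then acquires an edit with probability e. The expected edited fraction is f = r × s × e.

When excision depends on heat-induced CreERT2, r is probably small because the enzyme is available only briefly. A few spaced shocks help little. Such embryos need an early shock and 16 short thermocycler pulses with the drug continuously present.

These embryos, however, inherited an excised allele. Thus r = 1 from fertilization, and f = s × e. Further heating cannot raise r.

Calculate the ordinary fraction for each region in each fish, compare regions within fish, and report unmappable reads separately. Differences reflect signaling history to the extent that e is similar between regions, with recording possible even before the shock.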